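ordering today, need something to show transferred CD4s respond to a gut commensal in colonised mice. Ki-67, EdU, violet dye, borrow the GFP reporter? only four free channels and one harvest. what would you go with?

I'd order the violet dye, CellTrace Violet. It records all division since transfer, so a single harvest is forgiving. Use your four channels for the dye, CD4, the congenic marker and a near-infrared viability stain.

Assuming these are commensal-specific TCR transgenics, label naive cells at 5 µM for 20 minutes at 37°C in PBS, quench with serum-containing medium, and inject about 200,000 to 500,000 intravenously. Harvest mesenteric nodes around day four or five, adding Peyer's patches for a small intestinal organism such as SFB. Give the same cells to mice lacking the commensal, as that comparison shows specificity and marks the undivided peak. Use lymphoreplete hosts to avoid homeostatic division, and confirm colonisation by faecal qPCR beforehand.

Ki-67 is the better choice if you must harvest weeks later and want to know whether cells are still cycling. EdU only captures DNA synthesis during the labelling window and adds processing. The GFP reporter, if it's Nur77, suits recognition in the first day or two, but needs crossing onto your donors.

Check that you have the right congenic antibody before placing the order, because heavily divided donors lose the dye and otherwise look like host cells.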